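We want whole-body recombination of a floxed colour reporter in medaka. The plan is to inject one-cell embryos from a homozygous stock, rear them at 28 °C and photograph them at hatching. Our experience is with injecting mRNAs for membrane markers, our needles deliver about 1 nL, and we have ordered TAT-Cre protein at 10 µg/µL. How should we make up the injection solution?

Best answer: Notice that your experience is with molecules that cells copy into protein, and you are now supplying the protein itself. With a template, the cell multiplies your contribution through many rounds of translation. With the product, whatever leaves the needle is all there will ever be. An amount that feels generous for the first can therefore be negligible for the second.

This probably explains why 100 pg of TAT-Cre produces no visible recombination in zebrafish. I would suspect the same in medaka, so a mix made at your marker concentrations could yield unswitched or patchy fish and persuade you to abandon a usable reagent.

The zebrafish working dose is about 1 ng, which leaves roughly two thirds of carriers healthy and fully converted. Half that gives mostly mosaics, and 10 ng causes heavy losses. Those limits may differ in your fish, so use them to centre a trial. Dilute the stock on ice that morning to 0.5, 1, 2 and 5 µg/µL, and put 1 nL into the cell, keeping uninjected and mock-injected siblings. Count a fish as converted only if the original colour is gone. Then adopt the concentration that gives the most healthy, fully converted hatchlings per egg injected.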